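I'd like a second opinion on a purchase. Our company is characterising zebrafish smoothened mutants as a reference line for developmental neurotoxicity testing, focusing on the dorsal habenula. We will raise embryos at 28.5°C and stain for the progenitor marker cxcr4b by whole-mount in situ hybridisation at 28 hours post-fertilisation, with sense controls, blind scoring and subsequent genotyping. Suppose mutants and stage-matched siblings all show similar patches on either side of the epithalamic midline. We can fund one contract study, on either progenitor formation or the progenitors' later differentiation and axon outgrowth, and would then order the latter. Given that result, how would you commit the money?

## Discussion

The purchase rests on reading similar cxcr4b patches as evidence that habenular progenitors form normally without Smoothened. Stage matching limits the risk from developmental delay, blind scoring with later genotyping limits bias, and sense controls address nonspecific staining. The signal is therefore probably real, but none of these establishes which cells produce it.

That matters because cxcr4b is not exclusive to habenular progenitors, and 28 hours is very early in habenular development. The neighbouring pineal complex is already generating neurons, including projection neurons positioned on either side of the midline. Bilateral patches in a whole mount could plausibly belong to these or other nearby cells. The siblings are a valid positive reference only if their patches are habenular at this age. If the habenular cxcr4b domain becomes prominent later, mutants and siblings would look alike even if the mutants never formed it.

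Hedgehog signalling helps pattern the diencephalon, so a failure of progenitor formation is a credible possibility. In that case, a study of differentiation and axon outgrowth would spend the whole budget describing the downstream absence of cells that were never made. Misidentification of the patches is a substantial risk rather than an established fact, so the result does not justify buying the formation study by default either.

The money should be held for one small in-house check. Stain genotyped mutants and siblings at about 36 and 48 hours for the habenular progenitor marker dbx1b, with otx5 to outline the pineal complex. If mutants have a comparable progenitor domain beside the pineal, order the differentiation and outgrowth study. If that domain is missing or clearly reduced, fund progenitor formation.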